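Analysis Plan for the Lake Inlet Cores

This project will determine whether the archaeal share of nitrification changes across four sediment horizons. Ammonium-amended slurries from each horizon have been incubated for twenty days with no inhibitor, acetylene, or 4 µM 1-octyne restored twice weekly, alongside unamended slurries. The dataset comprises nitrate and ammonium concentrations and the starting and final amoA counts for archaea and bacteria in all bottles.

We will verify inhibition before assigning shares, because bacteria that remain active under octyne can imitate both archaeal activity and a depth trend. Rising bacterial amoA with nitrate production under octyne will count as incomplete inhibition. For each affected horizon, we will fit a two-group growth and ammonia oxidation model to all treatments jointly, estimating that horizon's surviving fraction of bacterial activity. Shares will come from the integrated uninhibited rates. Wherever inhibition remains unresolved, we will present the octyne-to-control ratio only as an upper bound on the archaeal share.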